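Glance at the average coverage after filtering a nanopore methylation run, and you might decide that almost nothing was lost. Yet many sites in the DNA that controls genes can vanish, probably because they yield uncertain calls in read after read. Those that remain may make the DNA seem more methylated than it is.

Something similar befalls computer models of the nucleus built from DNA contact counts. Each rare encounter between chromosomes seems dispensable, but delete them all and the chromosomes end up in the wrong places, however plausibly folded. Both procedures treat weak evidence as no evidence, although some real things only ever leave weak traces.

Consider how this bears on a microbiologist's project.

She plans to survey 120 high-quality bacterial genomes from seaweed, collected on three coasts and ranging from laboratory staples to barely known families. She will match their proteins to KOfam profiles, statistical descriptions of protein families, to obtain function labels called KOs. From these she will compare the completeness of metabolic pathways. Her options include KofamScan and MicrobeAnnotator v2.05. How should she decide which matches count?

Any minimum score will bear hardest on genuine cases far from those used to set it. Her counterparts to the uncertain sites and rare encounters are proteins that have drifted from their catalogued relatives. Excluded one by one, they leave entire families looking less versatile than they are.

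She also needs a fact that neither comparison supplies. Profiles built from very few sequences have no minimum score. KofamScan skips them by default, but MicrobeAnnotator accepts any match, potentially completing pathways that aren't there.

She should exclude those KOs, or require matches to score at least as well as the profile's poorest founding sequence. Then she should reopen the unfiltered results for unlabelled proteins, gathering matches that reach half the usual threshold with an e-value, the number expected by chance, of at most 0.00001. Only when all of a protein's qualifying matches give the same KO should it join her pathway counts.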